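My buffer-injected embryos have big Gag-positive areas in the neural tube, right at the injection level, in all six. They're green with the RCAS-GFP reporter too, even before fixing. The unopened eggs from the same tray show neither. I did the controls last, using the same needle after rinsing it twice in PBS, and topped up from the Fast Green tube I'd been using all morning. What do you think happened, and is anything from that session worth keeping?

You almost certainly carried live RCAS-GFP into the controls, through the needle, the Fast Green or both. PBS rinses do not inactivate virus, and a small inoculum spreads widely because RCAS replicates. Live GFP at the injection level, with negative unopened eggs, rules out endogenous Gag or staining background.

For the repeat:

- Discard the dye and any buffer used that morning, and make single-use aliquots.
- Inject controls first, with a fresh needle and loading tip for every solution.
- Clean the holder and tools with 70% ethanol, and replace any tubing that liquid entered.

To find the source, keep a little of the old dye and compare it with fresh dye on DF-1 cells, checking for GFP over a week. A positive implicates the tube, while a negative is less conclusive because the virus decays.

The six controls cannot serve as uninfected controls, but make useful positive staining tissue. If RCAS-GFP was the only virus used, the earlier embryos are fine for assessing targeting and spread, although phenotype comparisons need new controls from the same session as new injections. If several constructs shared the needle or dye, treat those embryos as pilot data, except any injected before the second virus was opened. Unopened virus aliquots are safe, but discard any that the shared needle or dye touched.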